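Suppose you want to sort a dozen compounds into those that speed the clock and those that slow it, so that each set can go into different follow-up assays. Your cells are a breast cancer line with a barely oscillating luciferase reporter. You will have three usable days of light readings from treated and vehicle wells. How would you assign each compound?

Before sorting anything, ask whether its direction survives a change of ruler. In weakly rhythmic MCF7 Bmal1:luc cells, nobiletin can appear to shorten or lengthen the period, depending on the estimator. Your compounds need checking for the same behavior.

So test the traces for rhythmicity. Then measure period by cosine fit, peaks, troughs, rising crossings and falling crossings, comparing each with vehicle and correcting for multiple tests. Assign a compound when both groups cycle reliably and several measures significantly agree without significant opposition. When significant results point both ways, leave it unassigned.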